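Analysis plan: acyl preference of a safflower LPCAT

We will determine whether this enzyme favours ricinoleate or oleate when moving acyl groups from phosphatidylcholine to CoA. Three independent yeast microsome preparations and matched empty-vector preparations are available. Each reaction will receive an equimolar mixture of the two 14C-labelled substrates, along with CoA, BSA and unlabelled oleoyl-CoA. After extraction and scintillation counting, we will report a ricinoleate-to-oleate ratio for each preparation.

We will sum each acyl group's label across both extraction phases, counting chromatographically separated free acid from the chloroform and acyl-CoA from the aqueous phase and protein. Transfer will be this sum, less empty-vector counts, divided by specific radioactivity.

Acyl-CoA alone could invert the ratio, because yeast thioesterases hydrolyse nearly all ricinoleoyl-CoA despite the unlabelled pool, while BSA preserves oleoyl-CoA.

Since the ricinoleoyl-CoA intermediate is inferred, we will attribute free acid to transfer only if scavenging CoA with dithionitrobenzoic acid, in excess over thiols, reduces both products to traces. Persistent release would suggest phospholipase activity.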